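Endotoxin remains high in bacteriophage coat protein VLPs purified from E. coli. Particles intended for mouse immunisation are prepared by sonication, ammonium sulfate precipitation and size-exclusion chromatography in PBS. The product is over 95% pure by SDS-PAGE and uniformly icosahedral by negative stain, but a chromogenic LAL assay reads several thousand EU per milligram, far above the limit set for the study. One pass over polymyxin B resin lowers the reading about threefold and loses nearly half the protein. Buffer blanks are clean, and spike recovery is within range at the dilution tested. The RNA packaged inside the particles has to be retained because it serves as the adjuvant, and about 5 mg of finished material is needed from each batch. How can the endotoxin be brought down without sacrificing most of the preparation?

Use Triton X-114 phase separation. The endotoxin is probably outer membrane fragments and LPS aggregates that co-elute with the particles. Detergent extracts these, while RNA stays protected inside the capsid.

With protein at about 1 to 2 mg/mL, add Triton X-114 to 1% and mix at 4°C for 30 minutes. Warm to 37°C for 10 minutes, then spin at about 15,000 g for 10 minutes at 25°C or above. Take the upper aqueous phase, leaving the interface, and repeat for three rounds in total. A cold rotor lets the phases remix.

Remove residual detergent with Bio-Beads SM-2, then run size exclusion on a column cleaned with 0.5 M NaOH, using endotoxin-free buffer and plastics. Pilot with 0.5 mg, and start full batches with about 10 mg to allow for losses.

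Repeat the LAL with a fresh spike control, because detergent can distort the reading. Confirm intact particles by negative stain, and RNA retention on a native agarose gel stained for both nucleic acid and protein.

If the level plateaus or the particles enter the detergent phase, try anion exchange with a salt gradient, assaying fractions for endotoxin. For a persistent problem, express in ClearColi, and verify with a TLR4 reporter assay because its modified lipid A can still react in LAL.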